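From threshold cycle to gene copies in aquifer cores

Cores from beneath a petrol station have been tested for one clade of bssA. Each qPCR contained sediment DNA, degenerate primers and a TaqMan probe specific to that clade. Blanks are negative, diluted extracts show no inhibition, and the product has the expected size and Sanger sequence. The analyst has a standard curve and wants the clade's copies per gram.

With SYBR, fluorescence reflects target plus unrelated products, so broad primers can inflate counts despite a convincing band and Sanger read. That calls for deep sequencing and uncontaminated comparison samples. Here fluorescence requires probe binding, so the unrelated term effectively drops out and ordinary calibration applies.

Starting from N copies with efficiency E, c cycles yield N(1 + E)^c copies. Reaching a fixed threshold therefore gives Cq = b + m log10(N), where the standards supply b and m. Hence N = 10^((Cq − b)/m). Multiply by elution volume over template volume, then divide by the grams extracted.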